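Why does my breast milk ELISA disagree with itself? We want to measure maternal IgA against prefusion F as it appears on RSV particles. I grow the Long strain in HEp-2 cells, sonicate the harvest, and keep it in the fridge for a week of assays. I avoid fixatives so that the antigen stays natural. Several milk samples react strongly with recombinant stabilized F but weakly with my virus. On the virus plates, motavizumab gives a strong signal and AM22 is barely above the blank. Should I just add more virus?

**Best answer:** More virus is unlikely to help, because your F has probably refolded. This happens spontaneously and irreversibly. With strain A2, sonicated stocks can start with little prefusion F, and almost none survives three days unfixed at 4 °C. Motavizumab binds both conformations, which hides the loss.

The main remedy is a fresh, unsonicated harvest that you use that day or fix immediately. Fixation cannot rescue your present stock.

1. Set up a sandwich ELISA with a capture antibody that blocks neither AM22 nor motavizumab. Titrate virus beside stabilized prefusion F. For each detector, pick an absorbance in the linear range and multiply the standard concentration giving it by the sample dilution factor giving it. Divide the AM22 result by the motavizumab result.

2. Use this ratio to choose a harvest time, starting around 60 hours after infection. Scrape, clarify cold, and measure at once.

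3. For antigen that must keep, treat fresh aliquots with a formaldehyde series for 12–24 hours at room temperature, including an untreated control. Center the series near 0.05%, and extend it beyond the likely window of 0.016–0.18%. Expect continued decay at about 0.01% or less, and loss of binding by both antibodies at about 0.27% or more.

4. Choose the middle of the range that retains both a high ratio and total F. Record whether your percentages mean formaldehyde or formalin. Dialyze into high salt, such as 550 mM sodium chloride, because low salt may trigger refolding. Store at −80 °C and verify inactivation separately.

5. Compare fresh, aged and fixed aliquots across your storage period. Losing only AM22 binding indicates refolding, provided AM22 still detects the standard. Losing both signals suggests overfixation, lost antigen or failed capture.

These numbers rest on limited evidence from Vero-grown A2. Long may retain more prefusion F, so establish your own window before retesting the milk.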